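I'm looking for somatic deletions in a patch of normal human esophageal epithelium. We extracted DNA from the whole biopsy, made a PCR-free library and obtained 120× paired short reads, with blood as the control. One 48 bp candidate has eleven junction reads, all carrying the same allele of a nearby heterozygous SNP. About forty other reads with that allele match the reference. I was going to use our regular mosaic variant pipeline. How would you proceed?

Use your regular mosaic pipeline, with blood as the matched normal.

Reference-looking reads need special handling when deletions are called in an amplified single cell. There, a true deletion should occupy its whole haplotype, so linkage is used to reject amplification chimeras, and one badly aligned read can wrongly disqualify a real event.

Your library came from a whole biopsy without amplification. Cells lacking the deletion contribute intact copies of the same haplotype, so those forty reads are just what mosaicism predicts. There is no reason to cap their number or to fit a threshold for amplification artifacts.

Apply the usual checks for mapping quality, support on both strands and distinct fragment ends. Confirm that blood covers the locus well and lacks the junction, and inspect the region for repeats. The fact that all eleven junction reads share one SNP allele is consistent with a single somatic event. If the candidate passes, report it with its allele fraction among all informative reads, and confirm it by digital PCR if your conclusions depend on it.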